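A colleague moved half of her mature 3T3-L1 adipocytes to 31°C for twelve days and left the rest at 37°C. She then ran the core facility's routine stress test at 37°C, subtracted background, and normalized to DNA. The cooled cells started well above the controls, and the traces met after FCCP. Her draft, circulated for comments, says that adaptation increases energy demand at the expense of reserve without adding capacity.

The basal finding stands, since an increase of around 2.5-fold is expected whichever temperature is used for measurement. The claims about capacity and reserve do not follow. Rewarming cool-adapted adipocytes appears to bring them near their limit, while controls also run faster at 37°C, so the traces can meet despite a real capacity gain. She should repeat the test with both groups at 31°C and both at 37°C, comparing FCCP peaks within each run. If the adapted cells lead only in the cooler run, the routine setting hid their advantage.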